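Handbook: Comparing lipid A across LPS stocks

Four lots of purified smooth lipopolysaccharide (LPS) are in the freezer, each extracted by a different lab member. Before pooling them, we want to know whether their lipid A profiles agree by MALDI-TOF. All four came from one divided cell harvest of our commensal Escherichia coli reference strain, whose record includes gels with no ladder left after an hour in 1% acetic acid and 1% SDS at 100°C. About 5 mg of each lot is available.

Use the standard hydrolysis for all four lots. A pilot digest, with stronger conditions if needed, belongs to work on a new strain, because even members of one species can differ in how readily they release lipid A, possibly through differences in the LPS core. These lots share one strain and one harvest, and that strain is on record as cleaving. There is no reason to spend material on a time course.

1. Weigh out an equal portion of each lot. Matching the amounts keeps the workup and signal strength comparable.
2. Dissolve each portion in 1% acetic acid with 1% SDS. The detergent disperses the LPS, and the acid cuts the bond between the core and lipid A.
3. Heat the tubes together at 100°C for one hour, then cool them. Keeping to this limit matters most here, since extra acid or heating can strip groups from lipid A and create differences between lots.
4. Dry the samples, wash away the SDS with acidified ethanol, and collect the lipid A by centrifugation. Rinse the pellets with ethanol, because leftover detergent suppresses the signal.
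5. Dissolve the pellets in chloroform and methanol, and spot each several times with the same matrix. Repeated spots show how much variation comes from the measurement itself.
6. Acquire negative-ion spectra in one session at the same laser setting, so that any fragmentation is comparable.
7. Compare peak positions and relative heights. Look for losses of phosphate (80 Da), acyl chains or, if present, aminoarabinose (131 Da). Since the cells were the same, a lot that stands out points to extraction, storage or handling.
8. Record the hydrolysis conditions with the spectra, and pool the lots that agree. The record lets the next user compare a future lot on equal terms.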